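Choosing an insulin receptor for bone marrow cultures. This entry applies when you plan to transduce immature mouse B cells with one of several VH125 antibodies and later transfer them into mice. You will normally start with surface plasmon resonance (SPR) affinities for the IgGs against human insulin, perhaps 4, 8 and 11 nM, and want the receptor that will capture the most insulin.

1. Keep every clone within severalfold of the SPR leader. One that appears half as strong can retain insulin about ten times longer on cells, making a cell comparison the best bet.

2. Express each as membrane IgM, with a nonbinder to define background. Gate on matched receptor levels, because extra receptor mimics stronger binding. Stain with a Fab, which avoids crosslinking.

3. Titrate singly biotinylated insulin on ice and divide net signal by its saturating value to estimate occupancy. To check for label effects, repeat with plain insulin, fast timed washes and a noncompeting antibody.

4. Load labeled insulin and add excess unlabeled insulin to block rebinding. Fit signal = background + amplitude × exp(−koff × t), and record 0.693/koff as the half-life.

5. Retest at 37 °C with 0.1 nM to 10 µM mouse insulin, since cold binding to human insulin may not predict capture in the host.

6. Transfer the clone that performs best in the warm, subnanomolar range, using one MHC-matched host strain throughout because strain also affects capture.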